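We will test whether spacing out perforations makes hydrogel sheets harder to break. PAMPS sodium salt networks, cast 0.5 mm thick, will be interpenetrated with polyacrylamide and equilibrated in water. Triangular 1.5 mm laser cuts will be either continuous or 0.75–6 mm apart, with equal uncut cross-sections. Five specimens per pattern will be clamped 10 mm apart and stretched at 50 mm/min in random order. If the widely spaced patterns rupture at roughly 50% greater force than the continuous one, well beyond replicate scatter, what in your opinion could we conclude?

The laser does more than remove gel. It heats and dries a rim around each cut and may break chains or round the corners where cracks start. That rim is probably tens to a couple of hundred micrometres wide, whereas the widely spaced cuts leave ligaments several millimetres across. A double-network gel also develops its own damage zone ahead of a crack, roughly hundreds of micrometres across, as the brittle PAMPS network breaks, which reduces the importance of the original edge finish. Every pattern has laser-made tips, and the spaced patterns have more of them, so harmful burning would tend to work against their advantage. To create a 50% gain, the laser would have to treat the tips very differently between patterns. It could shift absolute forces or affect the 0.75 mm ligaments, but is unlikely to explain the main contrast.

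Air exposure and clamping also act on the material. A 0.5 mm sheet loses water and stiffens, and grips can crush it. However, 50 mm/min over a 10 mm gap adds 100% strain every 12 seconds, so a test lasts about a minute or less, too short for substantial drying. The grips are shared, and random order spreads any drift across patterns. Provided that failure starts at the cuts, neither offers a credible source of so large a difference.

The reasonable conclusion is that spacing out the perforations does make these sheets harder to break, raising rupture force by about half for the same uncut cross-section. The likely explanation is that a continuous cut concentrates load at its front, while well-separated small cuts have weakly interacting stress fields and let the intervening gel share the load. This establishes greater strength for the patterned sheet under these loading conditions, without implying that the gel's intrinsic fracture energy has changed.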